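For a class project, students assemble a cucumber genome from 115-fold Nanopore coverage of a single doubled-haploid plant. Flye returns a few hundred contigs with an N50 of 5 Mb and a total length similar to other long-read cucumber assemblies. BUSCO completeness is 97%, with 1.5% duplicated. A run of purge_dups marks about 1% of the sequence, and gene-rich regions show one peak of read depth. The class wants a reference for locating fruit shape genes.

Most people would first review the marked contigs, polish, and move on to annotation. These questions examine whether that is enough.

Question 1. When would that routine fall short?

It can fail in a highly heterozygous individual, whose differing alleles assemble twice and interrupt contigs. If one purge leaves high duplication and poor contiguity, it is worth repeatedly removing the haplotigs' reads, reassembling, and selecting the best round.

Question 2. Does this plant call for that extra work?

It does not. A doubled haploid carries two essentially identical chromosome sets, so there are no divergent alleles to split the graph. The single depth peak, ordinary length and low duplication all fit. The remaining breaks probably lie in repeats, which removing reads would not resolve.

Question 3. How should the class continue?

They should follow the routine. They check whether the marked contigs are repeats or organellar fragments before deleting any, polish with the complete read set, confirm that BUSCO completeness holds, and annotate. A genetic map can order the contigs if they need chromosome positions.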